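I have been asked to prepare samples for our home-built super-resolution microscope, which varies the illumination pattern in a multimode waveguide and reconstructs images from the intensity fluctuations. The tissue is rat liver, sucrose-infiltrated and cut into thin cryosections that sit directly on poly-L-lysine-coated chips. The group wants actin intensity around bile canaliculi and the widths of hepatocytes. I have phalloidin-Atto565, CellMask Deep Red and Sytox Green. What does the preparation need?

Ordinarily I would put both stains on one section, but on waveguide chips phalloidin plus CellMask leaves dense bright spots of actin label that phalloidin alone does not. Our reconstruction still relies on evanescent light, which is strongest at the surface, so deposits could inflate my intensities. Switching to Atto647N would not help, because both conjugates are affected.

Neither measurement needs both signals in one cell, so I will put adjacent sections on separate chips that never share liquid. After three 10-minute PBS washes at 37 °C, one gets phalloidin at about 1:100 and the other CellMask at 1:2,000, for 15 minutes at room temperature. Both get Sytox Green at 1:500 for 10 minutes for landmarks, with two 5-minute washes after each stain.

CellMask also binds the chip, so before recording membranes I will illuminate through the waveguide until the off-tissue background levels off.

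The evidence for the spots is only qualitative. I will check that bare waveguide beside the actin section is clean before reconstructing anything.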